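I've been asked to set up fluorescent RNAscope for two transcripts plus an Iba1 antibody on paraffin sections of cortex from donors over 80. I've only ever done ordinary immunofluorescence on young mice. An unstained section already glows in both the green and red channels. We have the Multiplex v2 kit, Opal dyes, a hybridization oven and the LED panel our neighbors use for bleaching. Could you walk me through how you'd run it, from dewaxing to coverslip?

I'd run RNAscope first, then Iba1, and quench with TrueBlack last, since that glow is mostly lipofuscin.

On day one, bake 5 µm sections on Superfrost Plus slides for an hour at 60 °C. Dewax in xylene (2 × 5 minutes) and 100% ethanol (2 × 2 minutes), then dry. Apply the kit's hydrogen peroxide for 10 minutes, rinse in water, and retrieve for 15 minutes at about 99 °C. Rinse, dip in ethanol, dry and draw an ImmEdge barrier. Give Protease Plus 30 minutes at 40 °C, rinse, and hybridize for two hours at 40 °C, with C2 probe diluted 1:50 in C1. Wash, then hold overnight in 5x SSC at room temperature.

On day two, run AMP1, AMP2 and AMP3 for 30, 30 and 15 minutes. Develop each channel with its HRP (15 minutes), Opal (30 minutes, starting at 1:1000 in TSA buffer) and HRP blocker (15 minutes). These steps are all at 40 °C, with two 2-minute washes between them. Use Opal 690 for the weaker transcript and 570 for the other, and keep sections wet. Block for an hour, then apply a paraffin-validated Iba1 antibody at around 1:500 overnight at 4 °C.

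On day three, apply an Alexa 488 secondary for an hour, wash and add DAPI. Apply 1x TrueBlack in 70% ethanol for 30 seconds, rinse in detergent-free PBS and coverslip in ProLong Gold.

Pilot this with and without TrueBlack, and run positive control probes and dapB on every donor, since postmortem RNA quality varies. Look for at least four PPIB dots per cell, and treat granules that glow in several channels as lipofuscin.

If Iba1 is weak, shorten the protease or detect it with an HRP secondary and Opal 520. If background persists, test the LED panel before retrieval in cold, RNase-free PBS alone. Or try 30 minutes of white light in fresh 4.5% hydrogen peroxide and 24 mM NaOH in PBS, but do that after AMP3, rinsing thoroughly in water and wash buffer before the first HRP. This solution probably degrades RNA if used before hybridization, and risks the dyes if used last. It may not clear dense lipofuscin, so with either method check against an unbleached section that background falls and PPIB counts hold.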